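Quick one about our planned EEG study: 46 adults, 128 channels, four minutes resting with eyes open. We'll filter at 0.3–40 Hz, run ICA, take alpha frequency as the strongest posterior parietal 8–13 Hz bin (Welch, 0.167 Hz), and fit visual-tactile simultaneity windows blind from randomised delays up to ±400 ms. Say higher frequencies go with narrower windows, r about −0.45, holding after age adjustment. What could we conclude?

Taking the strongest raw bin means that alpha is measured on top of the sloping 1/f background, which pulls the maximum slightly downwards, by different amounts in different people. For a peak a couple of hertz wide that rises to at least twice the background, though, the shift is roughly 0.1–0.2 Hz or less. That is about one bin, whereas alpha frequency has a standard deviation near 1 Hz between people. A large error needs an almost absent peak, which would show up as a value stuck near 8 Hz, and four minutes of posterior recording gives a clear peak in most adults, even with eyes open. The background is therefore an unlikely source of your correlation.

You could conclude that people with faster resting alpha tend to have narrower visual-tactile simultaneity windows, beyond what age explains. That is about 20% shared variance, with a rough 95% interval for r of −0.18 to −0.65. It fits the idea that alpha paces temporal integration, although a correlation doesn't establish that causal role.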